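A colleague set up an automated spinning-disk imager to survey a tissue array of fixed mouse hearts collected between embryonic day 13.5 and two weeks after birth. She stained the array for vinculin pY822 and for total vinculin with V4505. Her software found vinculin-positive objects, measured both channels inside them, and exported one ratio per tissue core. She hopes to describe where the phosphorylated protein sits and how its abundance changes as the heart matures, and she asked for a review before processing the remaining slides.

Segmenting on total protein is the standard way to build such a pipeline, but here it can exclude most of the real signal. In fixed developing mouse heart, pY822 is mainly in cytoplasmic puncta that neither V4505 nor V9131 labels. A conformational change may conceal their epitopes, although this is unproven. Changing the microscope does nothing to restore the missing labeling.

The essential revision is to replace the mask. She should stain a fresh array for pY822 with alpha-actinin and N-cadherin. The software should fill the actinin-positive outlines to obtain the whole cardiomyocyte area, assign junctions from N-cadherin, and treat the remaining non-nuclear interior as cytoplasm. V4505 should have no say in which pixels count.

Next, she should acquire entire cells at high magnification, using single planes or very thin projections. Her figures need separate channels, a merge, and insets that include both interior and border.

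She should then test the puncta by removing their epitope. Newborn Y822F heart, which cannot be phosphorylated at this site, should lose them when stained beside newborn wild type. If that tissue is unavailable, phosphatase treatment and a second phospho-antibody offer weaker support. Failure to match V4505 is no reason to reject a core.

With thresholds set from the negative controls, she can export mean background-subtracted pY822 intensity across the cardiomyocyte area. For location, she should divide mean junctional intensity by mean cytoplasmic intensity, with values above one indicating junctional enrichment. The existing ratio column should go, because antibodies that see different pools cannot give a fraction phosphorylated.

Finally, she should run denaturing immunoblots on hearts of matching ages and divide the phospho-band by the total band. Both that ratio and the staining should decline with age, with signal still plentiful at birth and low by two weeks.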